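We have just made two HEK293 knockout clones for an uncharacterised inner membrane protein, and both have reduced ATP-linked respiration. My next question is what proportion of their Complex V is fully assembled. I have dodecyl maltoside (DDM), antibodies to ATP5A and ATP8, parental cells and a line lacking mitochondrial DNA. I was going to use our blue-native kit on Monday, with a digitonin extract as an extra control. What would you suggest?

Use high-resolution clear-native PAGE as your primary assay. Your kit's Coomassie G-250 can break F1 away from Fo, creating the very subassembly you are looking for. A digitonin lane would meet the same dye and could not rule this out.

1. Prepare cleared 0.5% DDM extracts at equal detergent-to-protein ratios. Replace the kit's sample additive with glycerol and Ponceau S.
2. Make a Coomassie-free cathode buffer containing 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. Put 50 mM bis-tris-HCl at the anode, with both near pH 7.0.
3. Separate 5–10 µg per lane on a 3–12% gel at 4°C without losing the front.
4. Express ATP5A in the roughly 610 kDa band as a share of all ATP5A in that lane, treating this as approximate. Verify the band with anti-ATP8.

Parental cells should have hardly any free F1, while the line lacking mitochondrial DNA marks true subassemblies. How much the dye disrupts is poorly quantified, so save the kit for comparing one extract with and without it.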